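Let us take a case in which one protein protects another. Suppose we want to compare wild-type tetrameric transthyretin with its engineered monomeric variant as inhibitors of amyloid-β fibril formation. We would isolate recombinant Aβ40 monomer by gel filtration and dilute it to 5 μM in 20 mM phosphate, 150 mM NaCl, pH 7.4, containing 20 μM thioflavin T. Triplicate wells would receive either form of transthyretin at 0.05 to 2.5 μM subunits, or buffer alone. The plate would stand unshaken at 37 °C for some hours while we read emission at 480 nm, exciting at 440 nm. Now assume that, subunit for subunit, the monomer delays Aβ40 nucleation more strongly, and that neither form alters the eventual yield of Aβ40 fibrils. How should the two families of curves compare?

Let's start with what the dye reports. Thioflavin T fluorescence roughly follows fibril mass, so slower nucleation moves a sigmoidal curve to the right, while the final yield sets its plateau. We need to check whether transthyretin could upset that correspondence.

Could it contribute signal of its own, or take up the dye? The engineered monomer is more prone to aggregate than the tetramer, so we might worry about a raised plateau. But a substantial fraction would have to convert, and at no more than 2.5 μM, pH 7.4 and without shaking, it should remain mostly folded and soluble. Rapid transthyretin aggregation generally needs acid or much more protein. As for the dye, our highest tetramer dose offers about 1.25 μM of thyroxine sites against 20 μM thioflavin T, so even filling them all would remove only about 6%. Wells containing transthyretin and dye alone would reveal any small background.

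We should also ask whether we are watching for long enough. Unshaken Aβ40 at 5 μM is fairly slow, although the salt helps, and its half-time could range from several hours to a day or more depending on the plate surface and preparation. Stopping early would make a delayed curve look like a reduced yield. That affects when we stop rather than the order of the curves, so we seal the plate and keep reading until the slowest wells level off.

We therefore expect two families of sigmoids reaching about the same plateau as the buffer control. Both should shift to later times as the dose increases, with the monomer giving a longer lag and half-time at each matched subunit concentration. At the lowest doses both may overlap the control, and if secondary nucleation is inhibited, the rises may also be shallower. Plotting half-time against subunit concentration should put the monomer above the tetramer.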